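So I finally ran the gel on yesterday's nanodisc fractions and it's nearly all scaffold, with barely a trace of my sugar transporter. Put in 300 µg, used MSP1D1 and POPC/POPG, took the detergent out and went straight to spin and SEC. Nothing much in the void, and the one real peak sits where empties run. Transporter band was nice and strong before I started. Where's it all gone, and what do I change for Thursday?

Most likely it precipitated as the detergent came out and you pelleted it in the spin. That would explain the clean void, while the scaffold and lipid went on to make empties. It could also have stuck to Bio-Beads, if you used them, or to a filter or concentrator.

If you still have the pellet and beads, extract them with SDS sample buffer and run them beside your input and SEC load, in matched proportions. Don't boil, because transporters often aggregate in the well. A strong band in the SEC load would instead mean dilution or loss on the column.

For Thursday, I'd do this:

1. Use fresh, monodisperse transporter, and keep its sugar or an inhibitor present throughout to stabilise it.
2. Start near 1:10:550 transporter:MSP1D1:lipid by moles. For a 50 kDa protein, 100 µg needs about 0.5 mg MSP and 0.85 mg lipid.
3. Dissolve the lipid until clear in cholate at twice its concentration, and keep the final cholate around 15 to 25 mM. Add the transporter last and leave it for an hour on ice.
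4. Remove detergent gradually at 4 °C, adding 0.5 g damp Bio-Beads per ml in three portions, an hour or two apart, with the last overnight. Mix gently and avoid foam. If the protein turned up on the beads, halve the amount and shorten the contact.
5. Save samples before and after the beads and the spin, so any loss can be traced.

Rather than risk another 300 µg at once, try 30 to 50 µg each with MSP1D1, with MSP1E3D1 at about 120 lipids per scaffold, and with MSP1D1 plus a native lipid extract. Scale up whichever leaves the most transporter in the supernatant. Capturing it by a tag the MSP lacks will then clear the empties, which can overlap loaded discs on SEC.

If it drops out in all three, try saposin A, or exchange into discs while the transporter is bound to affinity resin.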